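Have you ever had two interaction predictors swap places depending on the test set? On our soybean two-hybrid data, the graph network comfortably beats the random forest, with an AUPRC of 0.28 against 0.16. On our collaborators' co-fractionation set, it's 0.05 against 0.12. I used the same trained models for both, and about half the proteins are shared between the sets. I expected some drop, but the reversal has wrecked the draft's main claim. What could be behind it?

Reversals like this are common, and the likeliest cause is that the assays measure different things. Two-hybrid detects mostly direct binary contacts, while co-fractionation detects membership of stable, often abundant complexes. Assuming you trained on two-hybrid data, the graph network may have learned that screen's structure, including sticky baits, while the forest uses features that transfer better, especially if they include coexpression.

If your two-hybrid test includes self-pairs, check those first, since it's quick. They tend to be positive far more often than other pairs, and co-fractionation sets normally contain none, so a model that favours them gains on only one test. Count them in each model's top ranks, then remove them from candidates and positives and recompute both AUPRCs. If the network's lead vanishes, it came from homodimer prediction, which you should report separately.

The next candidate is the unshared half of the proteins, since a graph network has little to work with for proteins without training edges. Split the co-fractionation pairs by whether both, one or neither protein was in training. If the network wins when both were seen, the problem is coverage. If it still loses, assay differences are more likely, so check whether it recovers on direct contacts known from homologous complex structures.

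Also test whether its original lead was inflated. Run a baseline using only training degree, make sure test edges were excluded from message passing, and keep soybean's duplicated genes together when splitting. Use the same negative sampling for both sets, report prevalence beside each AUPRC, and bootstrap by protein or complex, because the ribosome alone could drive the reversal.

If the lead survives, claim that the network better predicts binary interactions, limited to seen proteins if necessary, and report co-fractionation as the limit of its transfer. If you need one predictor for both, try averaging the two models' ranks.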